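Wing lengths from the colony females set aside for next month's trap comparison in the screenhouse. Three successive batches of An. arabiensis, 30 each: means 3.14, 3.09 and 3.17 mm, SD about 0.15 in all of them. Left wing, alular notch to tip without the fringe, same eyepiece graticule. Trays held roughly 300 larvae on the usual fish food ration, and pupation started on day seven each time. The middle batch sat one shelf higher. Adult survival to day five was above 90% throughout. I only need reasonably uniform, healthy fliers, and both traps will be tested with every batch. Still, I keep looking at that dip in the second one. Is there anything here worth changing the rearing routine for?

No, I'd keep the routine as it is. Wings of about 3.1 mm are respectable for colony An. arabiensis, and pupation on the same day each time, with survival above 90%, says your rearing is consistent.

With 30 females and an SD of 0.15 mm, each mean has a 95% confidence interval of roughly 0.06 mm either way. Your largest gap is 0.08 mm, which sampling alone can plausibly produce when you pick the highest and lowest of three. Even if it's real, it amounts to under 3% of wing length, and the batches overlap heavily. The higher shelf could be slightly warmer, but one batch can't show that, and I wouldn't measure more wings to find out.

Testing both traps with every batch also protects the comparison from small differences like this. Mix the females from each batch's trays, allocate them at random to release cages, and include batch in the analysis. Age, hunger and trap position deserve more attention, so use the same age range throughout, say three to five days and never blood fed, remove sugar about six hours before release while leaving water, and swap trap positions between nights. These mosquitoes are fine for the job.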